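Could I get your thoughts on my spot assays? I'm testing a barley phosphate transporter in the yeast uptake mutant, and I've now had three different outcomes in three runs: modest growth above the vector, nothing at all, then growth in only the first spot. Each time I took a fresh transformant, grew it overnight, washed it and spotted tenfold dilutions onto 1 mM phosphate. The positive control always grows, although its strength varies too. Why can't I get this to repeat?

Most likely your transporter gives at best a weak rescue, and differences in the starting cultures decide whether you see it. The varying positive control points to the protocol, and growth in only the first spot may just be carryover. I'd tackle the causes in this order:

1. The cells arrive with different reserves. Yeast stores enough polyphosphate for several divisions, washing doesn't remove it, and overnight cultures end up at different stages. Dilute each overnight, regrow to OD600 0.5 to 0.8, wash twice and starve in phosphate-free glucose medium for four to six hours. If your strain relies on galactose-driven PHO84, this also starts clearing that protein. Then adjust everything to OD 1 and spot 5 µL of each dilution.

2. The transformants differ. With one colony per run, you can't separate clone variation from day variation, and 2 micron plasmids vary widely in copy number. Test four to six colonies together, and freeze stocks so that you can reuse them.

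3. The plates differ. Proton-coupled uptake is sensitive to pH, and agar can contribute phosphate. Pour one batch with agarose and 25 mM MES at pH 5.5, adding sterile phosphate after autoclaving.

4. You may be at the threshold for rescue at 1 mM. Run 0, 0.1, 1 and 10 mM to find the widest gap from the vector. If your strain lacks all five phosphate transporters, pour a matched set with 1 mM glycerol-3-phosphate, added filter-sterilised after cooling. It supports basal growth, which may let weak uptake show. The vector grows on it too, so read these at about three days, looking for an advantage that depends on added phosphate.

To tell these apart, spot the same clones on two separate days, with both controls on every plate and a permissive plate to check loading. Photograph them after three and six days at 30°C. Consistent differences between clones implicate the transformants, while everything shifting together implicates the preculture. Any growth matched on the corresponding zero phosphate plate is background.

I'd believe a rescue that beats the vector by at least one dilution in most clones on both days. If it stays borderline, switch to liquid growth rates or a direct uptake assay, since tenfold spots resolve small differences poorly.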